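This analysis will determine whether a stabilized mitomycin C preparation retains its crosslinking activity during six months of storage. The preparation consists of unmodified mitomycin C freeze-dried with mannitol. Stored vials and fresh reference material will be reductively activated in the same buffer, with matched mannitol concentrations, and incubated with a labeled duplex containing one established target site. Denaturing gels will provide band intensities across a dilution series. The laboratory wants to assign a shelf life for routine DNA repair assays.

Compare stored and fresh material on the established duplex at subsaturating doses. Calculate crosslinked intensity divided by crosslinked plus uncrosslinked intensity, then estimate relative potency from replicate dose curves.

A native target can mislead when stabilization removes a group that favors that site and excludes others, because sequence preference may then reverse. Here the molecule is unmodified and keeps every recognition group, so no additional sequence panel is needed. Interpret reduced crosslinking as lost activity, and assign shelf life using the laboratory's preset potency limit.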